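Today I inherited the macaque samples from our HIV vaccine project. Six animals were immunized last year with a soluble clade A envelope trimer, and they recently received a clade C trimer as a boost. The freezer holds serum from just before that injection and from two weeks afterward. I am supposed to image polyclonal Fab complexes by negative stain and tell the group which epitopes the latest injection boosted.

My first instinct is to use only clade C, but these animals built their memory on clade A. Their B cells could respond to the boost through avidity while making Fabs that drop off clade C on the column. I would then overlook the very recall we want to see. A longer incubation would not help, because the loss starts once free Fab is removed.

So I need four separate complexes per animal, with each bleed on each trimer. I cannot skip the pre-boost clade A sample, or last year's antibodies would look newly boosted. I'll incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature, run size exclusion, and stain promptly on a fixed schedule. Then I'll compare occupancy over time within each trimer and list every site that gains on either.

This reasoning rests on limited influenza evidence. I'll therefore test any gain confined to clade A by competition with the paired sera, and I'll label blank sites undetected.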